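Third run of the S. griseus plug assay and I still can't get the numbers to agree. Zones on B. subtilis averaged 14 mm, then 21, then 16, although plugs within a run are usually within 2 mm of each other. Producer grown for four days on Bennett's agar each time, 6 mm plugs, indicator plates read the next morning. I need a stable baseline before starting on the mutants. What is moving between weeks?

My best bet is the B. subtilis inoculum, since thinner lawns give larger zones across a whole run. Make one large spore stock, aliquot it, and seed a measured overlay at about 10^6 spores per mL.

Next comes the producer inoculum, which shifts when production starts. Spread a fixed count from single-use frozen spore aliquots. Dense lawns may starve and produce sooner, which could hide an overproducing mutant. That may not hold for every strain, so compare 10^3 and 10^5 spores per plate before choosing your count. Agar depth and diffusion time also matter, so pour 25 mL for both producer and indicator plates, and keep the delay before incubation constant. Check the pH too, as streptomycin is weaker in acidic agar.

To tell these apart, put a 10 µg streptomycin disc on every plate for three runs. If its zone moves with the plugs, the indicator side is drifting. If only the plugs move, it is the producer. Either way, compare mutants with parent plugs on the same plate.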